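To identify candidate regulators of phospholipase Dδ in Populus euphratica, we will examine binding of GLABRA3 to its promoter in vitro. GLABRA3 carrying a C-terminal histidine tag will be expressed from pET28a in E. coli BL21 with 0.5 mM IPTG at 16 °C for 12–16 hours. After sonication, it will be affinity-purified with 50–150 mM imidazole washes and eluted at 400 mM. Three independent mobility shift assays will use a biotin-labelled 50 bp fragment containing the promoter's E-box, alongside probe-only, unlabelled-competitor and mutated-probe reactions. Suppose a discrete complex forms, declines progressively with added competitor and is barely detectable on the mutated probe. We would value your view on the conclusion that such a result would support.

The natural reading is that GLABRA3 binds this promoter fragment directly through its E-box. The shift shows complex formation, the competition shows that unlabelled DNA contests the same binding activity, and the loss on the mutated probe shows sequence specificity.

That reading would fail if the histidine tag or a co-purifying bacterial protein produced the shift. A short histidine tract has no means of recognising an E-box, however, and general DNA stickiness would affect the normal and mutated probes alike. A contaminant would have to survive stringent 50–150 mM imidazole washes in sufficient quantity and also happen to depend on the very bases mutated. That is unlikely, whereas E-box recognition is just what is expected of a basic helix-loop-helix protein such as GLABRA3.

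Reproduced across three assays, the result would support the conclusion that GLABRA3 binds the phospholipase Dδ promoter directly and specifically in vitro, in an E-box-dependent manner. This makes it a well-founded candidate regulator, which is what the experiment sets out to establish.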